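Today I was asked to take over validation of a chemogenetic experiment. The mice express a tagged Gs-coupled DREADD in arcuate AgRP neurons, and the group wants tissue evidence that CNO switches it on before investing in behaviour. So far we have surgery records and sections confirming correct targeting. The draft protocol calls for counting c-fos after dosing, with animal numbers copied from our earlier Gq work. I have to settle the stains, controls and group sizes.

The endpoint is the thing I most need to change. It is tempting to reason that Gs activates CREB, CREB regulates Fos, and c-fos must follow. In AgRP neurons, however, Gs can raise phosphorylated CREB (pCREB) and drive feeding without detectable c-fos. Gq gives the reverse staining pattern. The draft assumes a c-fos gain of tens of percentage points where I should expect about zero, so we could throw away a working receptor.

1. I will make pCREB primary, scoring each mouse as 100 × (pCREB-positive reporter cells)/(all reporter cells). I will keep c-fos secondary and drop no animal for lacking it.
2. I will dose fed mice early in the light phase with 1 mg/kg intraperitoneal CNO and collect tissue at two hours. Fasting raises pCREB by itself, so a separate group fasted for 20 hours can prove the stain works.
3. I need receptor mice on saline and reporter-only mice on CNO, plus a Gq group to make absent c-fos interpretable.
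4. I will immunostain the tag, since functional amounts of receptor may not visibly fluoresce.
5. A pilot will give me the pCREB difference, Δ, and between-mouse standard deviation, σ. I then need about 16(σ/Δ)² + 1 mice per group for 80% power at two-sided α = 0.05.
6. For corroboration, I will look for Agrp mRNA to rise two- to threefold and Klf4 by about half at two hours, with Npy nearly steady. I will also weigh food for 72 hours after 1 μg of intracerebroventricular CNO, the more consistent route, because feeding can persist for days. A lack of depolarization would not show failure.

The evidence for this split is thin and covers one dose and time, so my pilot will include both markers. I will call c-fos unchanged only if its confidence interval fits within a margin chosen beforehand.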